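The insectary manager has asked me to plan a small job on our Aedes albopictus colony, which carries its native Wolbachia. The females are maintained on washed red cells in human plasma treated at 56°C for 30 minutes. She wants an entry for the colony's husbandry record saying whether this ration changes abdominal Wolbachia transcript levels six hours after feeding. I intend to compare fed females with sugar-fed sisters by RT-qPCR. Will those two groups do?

The 56°C step makes me pause. In this mosquito, Wolbachia transcripts climb above sugar-fed levels six hours after a meal made with unheated plasma, and heating removes that rise. If I were being asked what blood feeding does, I would need a matched unheated meal from the same plasma, or I could wrongly report that blood does nothing.

But the manager is asking about the ration itself. Heated plasma is what these females get, so it is the right thing to test. If their transcripts stay level, that is a useful answer for the husbandry record, and an unheated group would not alter it.

I will divide one cohort between the ration and sugar, and take about four pools of five abdomens from each at six hours. I will measure groEL against RP49 and give the difference with its confidence interval, describing it as a measurement of Wolbachia RNA. The entry will name the diet as red cells in heat-inactivated human plasma. I am going ahead with the two groups.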